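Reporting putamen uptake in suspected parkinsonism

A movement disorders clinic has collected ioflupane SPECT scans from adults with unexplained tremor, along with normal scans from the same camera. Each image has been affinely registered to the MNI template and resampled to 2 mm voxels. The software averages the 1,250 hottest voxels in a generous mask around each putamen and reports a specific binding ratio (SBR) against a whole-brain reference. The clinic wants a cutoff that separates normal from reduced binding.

Before setting a cutoff, make the voxel count depend on each scan's registration. An affine transform multiplies all volumes by its determinant, DET, which is inversely proportional to head volume. Striatal volume, however, grows only as intracranial volume^0.4, so its registered volume is proportional to DET^0.6. Small heads emerge with oversized striata. A fixed count then samples only their hottest core, inflating SBR and potentially hiding disease, while large heads read too low. An extra 0.2 in DET can raise a normal SBR by a tenth or more.

1. Take the matrix A that maps native millimeters to template millimeters, removing voxel-size scaling and inverting it if it was stored the other way. Compute DET = |det(A[:3,:3])|.
2. Confirm that smaller heads have larger DET. Values should center near 1.4 and span roughly 0.9 to 2.0.
3. For each side, set **N = round(1250 × DET^0.6)**. A DET of 1.1 calls for 1,324 voxels, and a DET of 1.8 calls for 1,779. For other grids, replace 1250 with 10,000 mm³ divided by the voxel volume. Each mask must comfortably exceed the largest N.
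4. Calculate SBR = (mean of the N hottest voxels / reference uptake) − 1, and classify by the lower side.
5. Derive new normal limits. Corrected normal values run about 10% lower, so an old cutoff would flag too many people.
6. In the normal scans, regress SBR on DET before and after correction. The positive correlation should weaken, though some will remain. Also check that the normal distribution narrows and separates better from reduced scans.

A clinic with a large normal dataset from its own camera can instead adjust fixed-count values to SBR − μ × (DET − mean DET), taking the slope μ and the mean from those normals.

Expect a modest gain in classification. Evidence across cameras is limited, and the exponent, which comes from whole-striatum MRI in older adults, may undercorrect the putamen. The local check in step 6 is therefore part of the procedure.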